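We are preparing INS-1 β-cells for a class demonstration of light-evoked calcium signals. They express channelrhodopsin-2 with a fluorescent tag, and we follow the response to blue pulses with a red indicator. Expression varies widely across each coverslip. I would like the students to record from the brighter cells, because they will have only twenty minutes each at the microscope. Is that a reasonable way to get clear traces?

Yes, have them use bright, healthy cells. Favoring high expression can backfire with light-activated STIM1 fragments, which must open the cell's own Orai channels and can give weaker signals when abundant. Your construct is channelrhodopsin, which is itself a channel. It depolarizes the membrane and thereby opens voltage-gated calcium channels, so there is no balance with Orai to correct. Ask the students to record a baseline, deliver identical pulse trains, and report the peak (F − F0)/F0, with an untransfected coverslip as their control.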